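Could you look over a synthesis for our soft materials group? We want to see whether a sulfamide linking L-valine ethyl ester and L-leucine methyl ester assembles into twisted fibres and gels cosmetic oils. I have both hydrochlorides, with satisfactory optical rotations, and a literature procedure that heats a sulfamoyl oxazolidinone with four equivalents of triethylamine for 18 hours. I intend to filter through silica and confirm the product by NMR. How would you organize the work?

I would change the coupling first. Prolonged hot base can leave a diastereomer mixture, probably by deprotonating the α-carbons, and diastereomers may pack quite differently. With your procedure, be ready for two sets of NMR signals, even of similar size. Silica filtration is unlikely to help.

On day one, start heating the valine salt (2 M in acetonitrile) with 3.3 equivalents of sulfuryl chloride at 60 °C, without base and with an acid gas trap.

After 24 hours, evaporate, stir in ether for an hour, filter and concentrate. Take this sulfamoyl chloride up in dichloromethane (0.14 M) with 1.1 equivalents of the leucine salt. Chill in ice, then add 1.3 equivalents of triethylamine, topping up cold towards 2.1 if it stalls. Give it half an hour at room temperature, wash with 1 M HCl and brine, and run a column.

The scant evidence concerns aspartate and glutamate, so measure your own crude and final ratios by HPLC, checking separation with a D-leucine-derived spike. Check enantiomeric purity by chiral HPLC before interpreting any twist.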